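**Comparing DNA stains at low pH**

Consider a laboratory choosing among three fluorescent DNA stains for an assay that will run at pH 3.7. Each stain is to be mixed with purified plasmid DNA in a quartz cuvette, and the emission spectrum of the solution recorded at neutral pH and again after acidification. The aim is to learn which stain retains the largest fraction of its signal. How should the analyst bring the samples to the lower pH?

Add the acid directly, mix, confirm the pH and record the spectrum. The rate of acidification needs attention in localization microscopy of formaldehyde-fixed human cells, where an abrupt change to acidified water reduces nuclear volume by about 40%. Such specimens are much better preserved when sealed in fresh glucose oxidase buffer and left to acidify for three to five hours. A plasmid solution, however, contains no nuclei, and its emission is measured in bulk without locating individual molecules. Proceed with direct addition, and rank the stains by their dilution-corrected signal.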